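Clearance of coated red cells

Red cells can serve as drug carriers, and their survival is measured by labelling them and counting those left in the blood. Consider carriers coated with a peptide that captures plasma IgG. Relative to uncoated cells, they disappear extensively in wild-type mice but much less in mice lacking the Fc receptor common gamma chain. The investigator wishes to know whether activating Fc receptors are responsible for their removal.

Each recipient supplies the carriers' antibody coat, so poorer clearance could reflect either missing receptors or different IgG. Equal serum totals cannot distinguish these explanations, because subclasses differ in activity.

Give both genotypes one batch of polyclonal IgG beforehand, piloting the dose for this material. Within each genotype, calculate clearance as 1 − (coated-cell recovery / mean uncoated-cell recovery), and compare the genotype gap with and without supplementation. A surviving gap supports a receptor role. A closed gap indicates that the receptors are dispensable under these conditions, although a modest contribution could be masked.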